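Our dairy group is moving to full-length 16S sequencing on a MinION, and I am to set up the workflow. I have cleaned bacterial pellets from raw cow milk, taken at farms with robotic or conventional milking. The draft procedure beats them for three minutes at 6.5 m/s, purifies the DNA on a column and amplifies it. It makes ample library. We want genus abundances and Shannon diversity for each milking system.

Nothing in this draft weakens the cell walls before the beads hit them. Even three hard minutes can leave Staphylococcus and Streptococcus underrepresented and Shannon diversity lower, with no shortage of library. Longer reads cannot recover DNA that stayed inside a cell.

I will add two half-hour digestions at the start, using lysozyme with mutanolysin at 37 °C and then proteinase K at 55 °C. Ten minutes at 70 °C, beating and the column will follow.

The three minutes also need justifying, because more force can distort proportions, although too little may miss Corynebacterium. With digestion held constant, I will run six 30-second bursts at 6.5 m/s alongside 10 seconds at 4 m/s. My test material will be a known mixture of intact staphylococci, streptococci, Gram-negatives and Corynebacterium, and I will keep whichever setting reproduces it better.

Not every lab sees the same benefit from enzymes. Our first flow cell will therefore also carry digested and undigested replicates of one milk, so I can check whether their profiles differ by more than replicates do.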